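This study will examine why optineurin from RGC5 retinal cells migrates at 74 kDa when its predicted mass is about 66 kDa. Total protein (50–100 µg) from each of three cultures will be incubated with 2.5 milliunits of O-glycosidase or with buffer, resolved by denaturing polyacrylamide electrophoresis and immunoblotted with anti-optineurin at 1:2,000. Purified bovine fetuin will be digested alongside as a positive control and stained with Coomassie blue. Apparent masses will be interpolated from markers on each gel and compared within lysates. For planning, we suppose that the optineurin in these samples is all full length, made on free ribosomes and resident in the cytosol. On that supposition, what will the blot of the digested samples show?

We can start with what the enzyme cuts. O-glycosidase removes unsubstituted Gal–GalNAc cores, and sialic acid blocks it. With no neuraminidase present, could capped chains be hiding on optineurin? Those chains are built in the Golgi lumen, which a protein made on free ribosomes and kept in the cytosol never enters, so there are none to hide. Cytosolic O-GlcNAc is possible, but this enzyme does not remove it.

The caps do matter for fetuin, whose O-glycans are heavily sialylated. Our control may barely shift even with active enzyme, although that cannot alter the optineurin result. The incubation could also let lysate proteases work, but the buffer sample shares that exposure, and inhibitors should keep it minor.

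We therefore expect optineurin to remain at about 74 kDa in all three digested lysates, level with the buffer controls, with no new 66 kDa band. Adding neuraminidase would make fetuin a useful positive control and leave optineurin where it is. The apparent extra 8 kDa most likely reflects anomalous migration of this acidic, coiled-coil protein, though the digest itself would not establish that.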